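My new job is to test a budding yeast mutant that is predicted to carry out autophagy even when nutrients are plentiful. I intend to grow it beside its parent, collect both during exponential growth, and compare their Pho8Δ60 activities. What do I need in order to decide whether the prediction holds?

A quick negative could discard an active mutant, since dividing cells can show very little signal. Hydroxyurea (HU) arrest raises that signal strongly for plasmid-borne Atg13-44A while wild type stays flat, though other mutants may differ. Less dilution by growth is the likely reason, but HU could itself boost the mutant's autophagy, so I can't quote the result as untreated flux. If my fed cultures differ little or not at all, I'll compare mutant and matched parent after four hours in 200 mM HU before dismissing anything.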